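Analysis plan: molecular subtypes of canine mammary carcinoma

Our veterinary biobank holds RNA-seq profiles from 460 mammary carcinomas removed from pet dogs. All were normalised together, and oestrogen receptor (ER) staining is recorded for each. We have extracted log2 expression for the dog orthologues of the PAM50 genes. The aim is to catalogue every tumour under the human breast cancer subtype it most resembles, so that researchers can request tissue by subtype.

Centring on a random ER-balanced subset will provide provisional labels only. Many tumours fit two centroids almost equally, so the draw can decide their label. In human RNA-seq, expect about one call in twenty to vary even with large subsets, and about one in a hundred after the recentring below.

1. We will subtract gene medians from 100 random tumours, 60% ER-positive, and assign all 460 by highest Spearman correlation with the centroids.
2. Using every tumour, we will calculate each gene's mean log2 expression within each provisional subtype.
3. The final reference will be the unweighted average of those means, which prevents common subtypes from dominating. Normal-like will be omitted if scarce. If a major subtype is missing, we will not build a reference from this collection.
4. We will subtract this reference from the original log2 values and reclassify.

The benefit in dogs is unestablished, so we will repeat everything from ten draws, report pairwise agreement before and after recentring, and flag switching or nearly tied tumours. Repeatable labels will not prove shared biology between species.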